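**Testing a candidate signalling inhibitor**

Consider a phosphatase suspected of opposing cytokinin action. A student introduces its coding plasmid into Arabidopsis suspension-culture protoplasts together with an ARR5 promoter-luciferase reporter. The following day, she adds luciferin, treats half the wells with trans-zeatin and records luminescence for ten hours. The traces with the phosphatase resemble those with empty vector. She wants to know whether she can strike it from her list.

Calling the phosphatase inactive would be premature, because this design leaves almost no response to inhibit. An overnight rest raises basal light and masks most induction, presumably through accumulated luciferase. In addition, endogenous B-type response regulators appear limiting, so cytokinin may add less than a tenth to the integrated signal from reporter alone.

Both problems need correcting. Transfect about 200,000 protoplasts with 3 µg reporter, 1 µg plasmid encoding the B-type regulator ARR2 and 1–2 µg candidate, keeping total DNA equal. ARR2 enlarges the hormone-specific signal roughly seven- to thirtyfold. Six hours after transfection, split each sample, add 200 µM D-luciferin and begin reading. Add 1 µM trans-zeatin or mock at hour seven and continue until hour seventeen.

From the post-treatment areas under the curves, calculate S = AUC(zeatin) − AUC(mock). Inhibition is 1 − S(ARR2 plus candidate)/S(ARR2). Use four to six replicate transfections, with ARR22 as a known inhibitor. Excess ARR2 might conceal weak effects, so titrate ARR22 and confirm phosphatase expression before accepting a negative result.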